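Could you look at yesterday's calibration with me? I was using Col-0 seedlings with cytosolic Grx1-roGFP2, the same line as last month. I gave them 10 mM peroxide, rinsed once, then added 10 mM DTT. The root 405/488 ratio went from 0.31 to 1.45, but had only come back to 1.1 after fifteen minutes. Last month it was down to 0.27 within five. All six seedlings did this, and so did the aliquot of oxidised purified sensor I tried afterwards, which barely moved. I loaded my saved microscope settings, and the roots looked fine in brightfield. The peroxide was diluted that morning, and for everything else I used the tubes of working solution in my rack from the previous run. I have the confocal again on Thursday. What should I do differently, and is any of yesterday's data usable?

Your DTT has most likely oxidised in the rack. The purified sensor also failed to reduce, which points to the solution rather than the seedlings. On Thursday, dissolve DTT from powder just before use (15.4 mg in 10 mL gives 10 mM) in fresh buffer at pH 7 to 7.5. Check the pH, since DTT works slowly in acidic medium.

Before mounting anything, compare old and fresh DTT on oxidised purified sensor. Fresh solution should reduce it within minutes. If neither works at the right pH, open another bottle of powder.

Peroxide carried through a single rinse could also have consumed some DTT. I'd record the baseline, apply DTT first, rinse three times, then add peroxide, waiting for a plateau each time. For future runs, freeze single-use 1 M DTT aliquots at minus 20 °C.

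Yesterday's baseline ratios and peroxide responses are usable, but 1.1 is not a valid reduced endpoint. Your starting 0.31 is close to last month's minimum, as expected for a highly reduced cytosol. Borrowing that 0.27 would give only rough percentages, because laser output drifts even with saved settings, so report yesterday as ratios and repeat anything that needs percent oxidation.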